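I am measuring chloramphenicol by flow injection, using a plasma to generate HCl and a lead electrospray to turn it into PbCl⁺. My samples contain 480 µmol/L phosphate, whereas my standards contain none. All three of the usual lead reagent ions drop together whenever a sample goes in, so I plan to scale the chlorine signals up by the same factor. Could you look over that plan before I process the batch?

Add 480 µmol/L phosphate to a standard, measure what fraction of its net PbCl⁺ response remains, and divide your results by that fraction. Expect to lose about a tenth, only a third of what the reagent ions suggest, so your scaling would overshoot.

Those ions turn into PbH₂PO₄⁺, which probably still exchanges its phosphate for chloride. Lead's aqueous formation constants, which favor chloride over nitrate, are a useful guide to its selectivity in the gas phase. Real matrices remain untested, so confirm your correction by spiking a few samples.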